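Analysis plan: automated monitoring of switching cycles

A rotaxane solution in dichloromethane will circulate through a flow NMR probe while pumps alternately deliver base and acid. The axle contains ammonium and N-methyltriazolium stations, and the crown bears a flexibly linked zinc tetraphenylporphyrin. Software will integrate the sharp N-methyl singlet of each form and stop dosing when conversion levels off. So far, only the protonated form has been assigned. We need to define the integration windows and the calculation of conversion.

A methyl shift reflects nearby aromatic surfaces as well as the position of the crown. In this design, the dication probably folds its porphyrin against the free triazolium, and deprotonation disrupts that strongly shielding contact. The product window will therefore be placed provisionally 0.6 ppm downfield of the starting singlet. An upfield window, appropriate for porphyrin-free shuttles, would miss the product and mislead the dosing software.

That offset is approximate and rests on few compounds, so we will calibrate it with one manual cycle. Switching will be confirmed by changes near +1.5 ppm for the triazolium C–H, +0.7 ppm for the adjoining methylene, and −1.2 ppm for the methylenes bordering the ammonium. We will then center the window on the observed product methyl and check for overlap with reagent signals. A porphyrin-free analogue, expected to move upfield, will test the origin of the reversal.

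Provided that the two forms give separate, fully relaxed signals, conversion will be calculated as I(downfield)/[I(downfield) + I(starting)], where I is the methyl integral. Dosing will pause if this disagrees with the triazolium C–H integrals.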